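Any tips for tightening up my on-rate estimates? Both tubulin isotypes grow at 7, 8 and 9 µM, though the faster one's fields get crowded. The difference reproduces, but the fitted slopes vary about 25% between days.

Widen the concentration range. Across only 7 to 9 µM, a 5% error in one endpoint can easily shift the slope by 15 to 20%. Try five or six concentrations, perhaps 4 to 9 µM for the faster isotype and 5 to 15 µM for the slower, as far as seeds still nucleate and fields stay readable.

- Thaw and clarify enough tubulin for the whole day, measure its concentration after the spin, and make one dilution series.
- Run both isotypes each day in shuffled order, so that aging protein doesn't mimic a concentration effect.
- Check the temperature at the chamber and allow the same warming time, since an unheated oil objective cools the field.
- Use fewer seeds and image early to ease crowding. If the extra filaments are unseeded, lower the top concentration.
- Measure about 20 to 30 plus ends per concentration, then put any extra effort into more days.

Fit each day separately with a free intercept, and report the mean slopes and the within-day isotype ratio with confidence intervals across three or four days. Check that ratio in your existing data first. If it is steady, a shared factor such as temperature is moving both slopes, and your comparison is already tighter than 25% suggests.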